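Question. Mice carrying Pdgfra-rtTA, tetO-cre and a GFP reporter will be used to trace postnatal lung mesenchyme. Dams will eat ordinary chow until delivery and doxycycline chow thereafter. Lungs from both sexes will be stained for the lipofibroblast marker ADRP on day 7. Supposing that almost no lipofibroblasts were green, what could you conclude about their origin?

Model answer. Carry-over from embryonic induction is no concern, since no drug is given during pregnancy.

The weakness is that a source would be excluded because its label is absent. With patchy labelling, true descendants look unrelated. Similarly, a reporter in freshly injured mouse hearts leaves most activated fibroblasts dark, probably because it trails the protein it reports.

Here the pups get drug only by suckling, so Pdgfra-expressing ancestors could go unmarked and a real contribution be dismissed. Their role cannot yet be excluded.

Chow alone labels newborns poorly, according to one laboratory's unquantified report, probably because milk delivers too little. Repeat with 100 mg/kg doxycycline injected intraperitoneally into each pup on the day of birth, followed by 625 mg/kg chow for the dam until collection. Interpret dark lipofibroblasts only after confirming that nearly all PDGFRα-positive cells are green.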